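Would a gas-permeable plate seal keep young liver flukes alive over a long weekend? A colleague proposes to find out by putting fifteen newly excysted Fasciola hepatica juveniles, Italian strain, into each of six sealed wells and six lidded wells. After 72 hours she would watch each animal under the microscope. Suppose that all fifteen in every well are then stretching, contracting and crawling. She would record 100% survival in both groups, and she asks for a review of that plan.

Her count would be sound. The trouble with judging survival by movement arises when an animal is motionless and someone records it as dead. In cultured, newly excysted juveniles of the Italian strain, for example, niclosamide abolishes movement, yet most still stain as alive after three days. A claim of killing in that situation needs a viability stain with solvent-only and killed controls, because living and dead flukes can be equally still.

Here, every fluke placed in the wells would be accounted for and visibly crawling. A clearly moving fluke is alive, and there would be no motionless animals whose condition had to be inferred. Dyes would add nothing to her survival figure.

She should calculate survival in the usual way, as 100 times the number moving divided by the number plated. Fifteen out of fifteen gives 100% for each well. Her record should state that survival was scored by active movement at 72 hours. With that outcome, she can report full survival under both covers and go ahead with the seals.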